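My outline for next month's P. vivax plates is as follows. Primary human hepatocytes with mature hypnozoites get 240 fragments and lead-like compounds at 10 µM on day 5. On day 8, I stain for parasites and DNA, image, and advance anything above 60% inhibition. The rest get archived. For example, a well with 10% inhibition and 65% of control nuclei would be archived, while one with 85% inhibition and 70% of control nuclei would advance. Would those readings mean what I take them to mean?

Neither example could be called yet, because both wells would have lost well over a fifth of their host nuclei.

The first could hide an active compound. Hypnozoite counts often fall with increasing dose and then recover where hepatocytes are harmed, so 10% inhibition might lie on the far side of a bell-shaped curve. The second could be a false hit, as toxicity can also reduce parasite counts.

Please add a third category ahead of your 60% cutoff. Any well with nuclei down by about 20% or more is unresolved, whatever its inhibition. Give each such compound twelve concentrations in duplicate, descending threefold from 50 µM, and establish where nuclei loss reaches 20%. When fitting, exclude the points that are both toxic and rebounding, but leave them visible. Expect this safeguard to add perhaps only a few hits.

Your existing rule is fine for wells with intact nuclei, followed by normal hit confirmation. Titrate both example compounds, and advance either only if it shows repeatable inhibition, even partial, at doses that preserve the nuclei.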